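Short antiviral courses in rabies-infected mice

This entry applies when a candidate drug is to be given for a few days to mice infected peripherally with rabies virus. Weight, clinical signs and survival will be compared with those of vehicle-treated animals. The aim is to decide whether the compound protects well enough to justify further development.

1. Schedule observation to about day 100. With some lyssaviruses, mice given one antibody dose can outlive controls and still die weeks later. Laboratories disagree in their results, and whether your drug behaves similarly needs testing.
2. Include an early and a later treatment start, analyzed separately. Earlier should work better, and pooling could conceal a failing schedule.
3. Record survival when the last control dies, and keep weighing and scoring. This first count cannot separate cure from delay.
4. Euthanize animals that decline late at the humane endpoint, and run quantitative RT-PCR on their brains. Report loads similar to those of sick controls as delayed disease. The amount matters because healthy survivors can be weakly positive.
5. Assay survivors' brains before claiming clearance. Do this last, since the test is terminal. RNA alone proves neither infectious virus nor a coming relapse.
6. Compare final survival with the first count to see how much benefit lasted. If no animal declined, report durable protection for that course and period. Advance the compound as protective only if its survival advantage remains at the end.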